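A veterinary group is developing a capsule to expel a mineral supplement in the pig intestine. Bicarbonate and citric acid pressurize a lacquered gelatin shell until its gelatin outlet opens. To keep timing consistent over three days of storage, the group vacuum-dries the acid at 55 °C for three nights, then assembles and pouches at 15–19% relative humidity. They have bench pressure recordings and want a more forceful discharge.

**Would more thorough drying help?**

It is unlikely to. The acid's water helps generate gas inside a nearly watertight shell, so drying slows pressurization. The wetted outlet seems to deteriorate during the wait, and may burst at less than half the pressure. Undried monohydrate packed in dry air would be simpler if timing could drift.

**How can they regain force with dried acid?**

They must shield the outlet while gas accumulates. Body and outlet get three dips in 7% enteric polymer in ethanol, using a grade that dissolves above pH 5.5. Beforehand, they should replace the lacquer beside the powder with more water-permeable polyurethane, which helps only with the enteric layer. Capsules then spend 30 minutes in simulated gastric fluid before entering intestinal fluid. Pressure may double or more.

**What remains to be checked?**

This approach rests on limited bench work. They should compare absolute pressures and rupture sites in at least five new and five stored capsules. Shells can fail after about an hour in acid, and a pig's stomach may hold them much longer.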